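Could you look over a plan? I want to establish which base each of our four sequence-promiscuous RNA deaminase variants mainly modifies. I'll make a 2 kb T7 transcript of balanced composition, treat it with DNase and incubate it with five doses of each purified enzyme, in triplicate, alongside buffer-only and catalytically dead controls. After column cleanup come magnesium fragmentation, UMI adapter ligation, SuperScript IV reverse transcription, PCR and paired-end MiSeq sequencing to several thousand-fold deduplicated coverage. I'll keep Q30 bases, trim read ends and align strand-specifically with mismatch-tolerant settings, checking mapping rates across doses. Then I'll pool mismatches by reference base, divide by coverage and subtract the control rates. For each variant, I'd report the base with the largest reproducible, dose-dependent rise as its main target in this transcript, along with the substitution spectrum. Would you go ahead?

The first thing we need is for the chemistry to leave a readable mark. Deaminating adenosine gives inosine, which sequences as G, while deaminating cytidine gives uridine, which sequences as T. SuperScript IV copies both, and strand-specific alignment keeps them distinct from their complements. Uridine has no amino group to lose. Guanosine would give xanthosine, which reads less cleanly, but that is a remote activity for variants of adenosine or cytidine deaminases.

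Could something else imitate editing? T7 errors, reverse transcription errors and heat-induced deamination during fragmentation all create mismatches, but they should appear equally in the controls and stay flat with dose. A contaminating enzyme should also show up in the catalytically dead preparation. Leftover template could dilute the signal, but DNase treatment and ligation to RNA make that minor.

Could we lose the edited molecules instead? This is the most serious candidate, because a promiscuous enzyme can alter reads until they no longer align. Here we have a single small reference, tolerant alignment and mapping rates checked across five doses, so substantial loss should be visible, and the lower doses would remain informative. Magnesium fragments need the usual end repair within the ligation workflow, but trouble there would give poor libraries across the board rather than a convincing wrong base. Ligation preferences are spread across many overlapping fragments, and UMIs limit amplification bias.

That leaves the interpretation. Folding and neighboring bases influence which sites are available, so another substrate might give different rates. However, 2 kb of balanced sequence offers roughly 500 positions per base, we normalize by coverage, and the claim is confined to this transcript. Saturation could narrow the gap for a variant that edits both A and C, but the dose series and substitution spectrum would show that.

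I would go ahead as planned. The risk of naming the wrong main target looks low, and I am fairly confident that these measurements support the report you intend.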